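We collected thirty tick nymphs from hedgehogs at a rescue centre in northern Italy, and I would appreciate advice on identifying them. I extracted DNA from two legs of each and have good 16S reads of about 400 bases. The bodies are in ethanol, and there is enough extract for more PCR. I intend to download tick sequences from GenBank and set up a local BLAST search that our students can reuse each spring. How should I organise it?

Put most of your effort into checking what goes into the database. BLAST will repeat a wrong label at 100% identity, and if the real species has no correct entry, the answer will look unambiguous. Complete mitogenomes are no exception: one deposited as *Ixodes ricinus* carries a 16S region matching *I. acuminatus*.

Start by writing down the ticks plausible on Italian hedgehogs, including *I. hexagonus*, *I. ricinus*, *I. acuminatus* and local *Rhipicephalus* species. Search synonyms too, including the proposed synonym *I. redikorzevi* for *I. acuminatus*. Tabulate 16S and COI coverage separately.

Download several sequences per species from independent sources, favouring morphologically identified vouchers. Where none exist, obtain identified adults and sequence them.

Now trim everything to the stretch between your primers, align it with your reads, and infer a maximum-likelihood tree with bootstrap support for each marker. This is the decisive check. Keep references that group with independently identified members of their species, and hold back misplaced or very distant ones until verified. Some may be real lineages, and I cannot tell you how many to expect.

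Among the retained records, compute pairwise distances as mismatched sites divided by sites compared. Four differences across 400 sites would give 1%. Choose cutoffs within the gap separating distances within species from those between species.

When you run BLAST, have students inspect every record sharing the winning name. A single perfect hit with distant namesakes should make them doubt that hit.

Key out the bodies and sequence COI, which consults different records despite also being mitochondrial. Accept names when the evidence agrees. If host or morphology conflicts, investigate the reference alongside contamination, and keep the nymph under a provisional name. Hybrids and shared mitochondria call for nuclear markers.

Finally, confirm that the database correctly names known ticks that you did not put into it.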